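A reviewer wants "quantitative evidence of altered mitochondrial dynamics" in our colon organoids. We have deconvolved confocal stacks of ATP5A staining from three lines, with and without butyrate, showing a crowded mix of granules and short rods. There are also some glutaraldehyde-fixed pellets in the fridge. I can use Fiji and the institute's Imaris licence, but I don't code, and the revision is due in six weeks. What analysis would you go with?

I'd quantify 3D morphology in your existing stacks with Mitochondria Analyzer, a menu-driven Fiji plugin whose adaptive thresholding suits crowded signal. Crop comparable regions of epithelium, avoiding dividing and dying cells. Tune block size and C-value on a few blinded images from both conditions, check the masks against the originals, then batch process with fixed settings.

Report mean object volume, sphericity and branch length, plus mitochondrial volume fraction, since denser packing can masquerade as elongation. If controls are mostly round granules, lower sphericity could reflect either elongation or budding during fission, so check size before calling it fusion. Aim for about ten organoids per line and condition, ideally across independent cultures. Plot every organoid, but compare treatments using paired line means.

Spend two days piloting this. If neighbours keep merging, try Imaris Surfaces with background subtraction, though splitting touching objects can chop up real rods. If neither gives believable masks, have two blinded people score cells as fragmented, intermediate or tubular.

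Ask your EM facility about the pellets now, because processing can take weeks. TEM is worth adding if segmentation fails, the shape change is ambiguous, or you make claims about swelling or cristae. Thin sections underestimate length, so compare distributions of maximum Feret diameter in Fiji, starting with 100 to 150 mitochondria per condition across your lines. Smaller profiles support fragmentation.

Fixed images can't give fission or fusion rates, so call the result "mitochondrial morphology" and explain that in your response. Live imaging is only worth attempting on this deadline if the reviewer explicitly asks for rates.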